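Dear student,

Finding little of the signalling protein Wnt3a attached to its carrier, afamin, you might conclude that the two hardly associate. But afamin comes from the serum in the culture medium, and serum is routinely heated to 56 °C. That reduces the complex, probably by damaging the carrier, though the cells still grow. A preparation can remain perfectly serviceable while a habitual step strips out the one thing you came to study. This brings me to your project.

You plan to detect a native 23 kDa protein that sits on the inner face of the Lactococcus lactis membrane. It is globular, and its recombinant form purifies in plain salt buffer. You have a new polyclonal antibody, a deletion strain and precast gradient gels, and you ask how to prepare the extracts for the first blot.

Almost any recipe you borrow will include a heating step that nobody has tested on your target. Proteins differ in what they can stand, so what remains afterwards favours the sturdy ones. Your target could be the afamin of this experiment, vanishing from a lane full of other proteins, and you would discard a good antibody or report no expression.

For your protein this is only a suspicion. Still, boiling in SDS can wipe out the signal of ComFC, another small, globular, membrane-associated protein that needs no detergent for purification. The mechanism is unsettled, but easy solubility is evidently no guarantee.

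So let your first blot choose. Sonicate both strains on ice with protease inhibitors, since unheated samples get no help from heat with lysis or proteases. Add reducing Laemmli buffer, then keep one aliquot on the bench for 10–15 minutes and heat another at 95 °C for five. Run equal amounts promptly on one gel. Keep boiling only if the band missing from the deletion strain is at least as strong that way.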